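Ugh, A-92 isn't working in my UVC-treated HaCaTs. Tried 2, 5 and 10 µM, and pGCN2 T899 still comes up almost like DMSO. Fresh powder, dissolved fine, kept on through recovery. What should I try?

The drug may be working. A-92 can block eIF2α phosphorylation at doses that leave T899 autophosphorylation largely intact. This may not hold everywhere, so check in your HaCaTs.

1. Blot the same lysates for phospho-eIF2α (Ser51) and total eIF2α. Choose the lowest dose that prevents the UV-induced rise without raising phospho-eIF2α in drug-only controls. Don't go higher to clear T899, since excess A-92 can itself cause stress.

2. If the rise persists and you aren't pretreating, add drug an hour before UV. Harvest at 30 to 60 minutes and try half the UV dose, since strong activation is harder to block.

3. If that fails, test the drug against 100 nM halofuginone for two hours. Blocking phospho-eIF2α there points to your UV conditions, while failure with both stimuli points to the batch.

If it's still unclear, try GCN2iB at 1 to 5 µM, and use GCN2 siRNA to check that the band really is GCN2 and that the phospho-eIF2α rise depends on it.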